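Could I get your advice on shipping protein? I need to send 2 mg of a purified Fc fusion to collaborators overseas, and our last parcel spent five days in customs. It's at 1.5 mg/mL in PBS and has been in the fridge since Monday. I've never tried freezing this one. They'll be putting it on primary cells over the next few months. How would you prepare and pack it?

I'd send it frozen in single-use aliquots on dry ice, after a quick freeze-thaw test. Most Fc fusions tolerate freezing, and your collaborators will need months of storage without preservative.

Test about 100 µg first. Keep one portion in the fridge, snap freeze one as it is, and freeze another with 5 to 10% sucrose or trehalose, which helps protect against freezing damage in PBS. Thaw, spin and compare soluble recovery and analytical size exclusion profiles, plus binding if you have an easy assay. Recovery above about 90% with no appreciable rise in aggregate is good enough.

If it passes:

- Add the sugar, if used, from a sterile, low-endotoxin stock. Leave out azide, since this is going on cells.
- Filter through a low-binding 0.22 µm membrane in the hood, then remeasure the concentration.
- Check endotoxin, aiming below 0.1 EU/µg, and lower for monocytes or dendritic cells.
- Snap freeze 50 to 100 µL aliquots in sterile screw-cap tubes and hold at −80 °C. Keep a few yourself, and include matching buffer as their vehicle control.
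- Bag the tubes with absorbent and pack in a thick, vented polystyrene box with 15 to 20 kg of dry ice. A sealed foil barrier pouch limits CO2 entry, which can acidify the samples.

Ship on a Monday with a courier that replenishes dry ice during customs holds. The box needs UN1845 and Class 9 labelling with the dry ice weight. Have the recipient confirm permits and check the invoice beforehand, describing it as a purified, noninfectious recombinant protein for research and stating the expression host.

If it freezes badly, send it sterile at 2 to 8 °C in a shipper rated for at least a week. Many Fc fusions keep for weeks to months that way.

For frozen material, ask them to leave the tubes unbagged at −80 °C for a few days so CO2 dissipates before thawing, and to avoid refreezing.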